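Dear colleague,

Sequencing vector insertion sites is meant to reveal each cell clone's share of a population. But a strict requirement for matching the reference genome can reject nearly all of one clone's reads, possibly because its local sequence differs. The remaining clones then look more dominant. Selective rejection manufactures a pattern, which brings me to your project.

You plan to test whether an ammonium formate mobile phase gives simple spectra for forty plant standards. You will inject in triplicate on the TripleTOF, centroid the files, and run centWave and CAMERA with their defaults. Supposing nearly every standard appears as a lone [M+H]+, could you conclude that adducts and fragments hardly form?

You would be describing a population from the members that passed a threshold, and survivors exaggerate whatever the threshold favours. Your missing clone would be the low-intensity ions, which centWave discards unless three scans reach 100. The software could supply the very simplicity you hope to credit to the solvent.

That default prefilter can delete most adducts and fragments from centroided TripleTOF runs while keeping most protonated ions, leaving CAMERA nothing from which to infer a neutral mass. Please start with `prefilter = c(0, 0)`. Group by retention time with a forgiving shape criterion, since true adducts can have differently shaped peaks. Find co-eluting companions by eye in several standards' raw spectra, and call an ion solitary only once your settings recover those.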